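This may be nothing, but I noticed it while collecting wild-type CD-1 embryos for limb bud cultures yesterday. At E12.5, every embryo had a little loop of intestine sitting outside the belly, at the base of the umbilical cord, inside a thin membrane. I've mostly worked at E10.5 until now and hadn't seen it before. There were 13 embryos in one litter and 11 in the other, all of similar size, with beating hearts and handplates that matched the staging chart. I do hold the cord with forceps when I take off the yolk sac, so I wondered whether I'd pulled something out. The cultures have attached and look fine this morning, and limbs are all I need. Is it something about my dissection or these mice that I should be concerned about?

Nothing is wrong with your dissection or the mice. That is the normal physiological umbilical hernia. The midgut lengthens faster than the abdomen can accommodate it, with the liver taking up much of the space, so a loop sits in a thin sac at the base of the cord. It is obvious by E12.5 and returns at around E15.5 to E16.5, which is why you didn't see it at E10.5 and now see it in every embryo.

It has no bearing on the limbs, so carry on with the cultures, and keep holding the cord if that suits you.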